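Knowing how fast something moves does not tell you what it is, because different molecules can arrive together. Take a protein with six subunits on a size-exclusion column. If it is compact, or comes apart on dilution, it can emerge where you expect four, apparently confirming a crystal structure. You need a mass measurement that ignores shape. Whenever one reading has two explanations, ask about another property.

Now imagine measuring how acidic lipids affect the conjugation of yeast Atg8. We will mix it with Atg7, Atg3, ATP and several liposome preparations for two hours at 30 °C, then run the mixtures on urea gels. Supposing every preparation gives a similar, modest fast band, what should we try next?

You might add more enzyme, but notice that we have named this band from its speed alone. It is our supposed four-subunit peak. If something made independently of membranes sits there, it will lift the weak reactions, and we may wrongly decide that lipids hardly matter. Here, though, we may have a mixture to split.

With mammalian LC3B, ATG7 and ATP produce a soluble AMPylated intermediate that can run with the lipidated form. Whether yeast Atg8 does so on your gel needs testing. So leave out Atg3, which should preserve the intermediate; leaving out ATP would erase both. Spin the liposomes down at about 180,000 × g for half an hour, and load matching proportions of pellet and supernatant. Your yield is the fast pellet band over all the Atg8 in both.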